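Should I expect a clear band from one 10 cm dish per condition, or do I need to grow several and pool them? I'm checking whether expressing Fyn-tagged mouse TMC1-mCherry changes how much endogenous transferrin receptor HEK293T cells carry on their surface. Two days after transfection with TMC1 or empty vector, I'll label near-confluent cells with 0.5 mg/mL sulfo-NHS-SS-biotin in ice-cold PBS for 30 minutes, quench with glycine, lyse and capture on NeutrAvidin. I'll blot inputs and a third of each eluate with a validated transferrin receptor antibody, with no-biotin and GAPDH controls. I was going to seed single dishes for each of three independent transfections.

A near-confluent 10 cm dish of HEK293T holds roughly ten million cells and should give a milligram or more of protein. The eluate band will register receptor that was biotinylated, captured, released and recognized by the antibody, so I need to see whether any of those steps could shrink that starting amount below detection.

Transferrin receptor is abundant in proliferating cells. Much of it sits in endosomes, but even a cautious assumption of tens of thousands of surface copies per cell gives a few hundred billion molecules per dish. At about 90 kDa per subunit, that amounts to tens of nanograms. If only a third is recovered and a third of that is loaded, the lane still receives several nanograms, comfortably within reach of a validated antibody. The receptor also has a large extracellular domain with many lysines, and PBS contains no competing amines, so I expect efficient labeling.

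TMC1 reaches the plasma membrane poorly in heterologous cells, which would worry me if it were the protein being sought in the eluate. It is not, and its trafficking places no direct limit on recovery of the endogenous receptor. Even a severalfold fall in surface receptor should leave a visible band. HEK293T cells can lift during cold washes, but the estimate leaves room for moderate loss, and the inputs would expose uneven recovery of material.

For that band to mean surface receptor, the reagent must stay outside and capture must depend on biotin. The charged reagent and the cold limit entry and endocytosis, GAPDH will reveal labeling of leaky cells, and the no-biotin sample will reveal sticking to the resin. The inputs also separate a change in total receptor from a change in its distribution. Pooling would strengthen none of these steps, and it would add handling without adding independent replicates.

I would expect a clear band from one dish per condition. Seed single dishes for each of the three independent transfections, as planned.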